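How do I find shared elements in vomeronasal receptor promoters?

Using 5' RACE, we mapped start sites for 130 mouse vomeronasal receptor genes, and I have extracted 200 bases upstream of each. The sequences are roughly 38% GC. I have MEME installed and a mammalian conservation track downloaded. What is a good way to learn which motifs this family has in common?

The standard advice is to train the background on your own promoters, but at 38% GC that can make real AT-rich motifs, including homeodomain sites, look too ordinary to report. Search once with a local background and once with one built from all mouse promoters, then pool the hits, since either can miss something. Control for composition afterwards by testing each candidate for enrichment over dinucleotide-preserving shuffles, clustering near start sites, and conservation above other promoter bases. This advice rests on one gene family, so check that you recover any established motifs.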